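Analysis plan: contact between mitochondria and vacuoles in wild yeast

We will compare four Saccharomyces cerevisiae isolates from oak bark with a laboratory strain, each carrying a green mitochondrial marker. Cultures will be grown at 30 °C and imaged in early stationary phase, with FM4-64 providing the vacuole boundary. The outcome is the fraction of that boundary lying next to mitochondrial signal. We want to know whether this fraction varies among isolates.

The natural first choice is a shared 30-minute chase, as used for log-phase cells. In early stationary phase, this risks leaving much of the dye at the surface or in endosomes, so mitochondria near the cell cortex would be scored as touching vacuoles.

We will instead start from 3 hours and establish the chase for every strain. That figure has only qualitative support and may not transfer to wild isolates. Genotype can matter, since pep4Δ and atg15Δ cells are often still incompletely labelled by then.

Cells will receive 2 µM dye for 5 minutes, with staining, washing and chasing all done in their own cell-free spent medium. At 3, 4 and 5 hours, we will tally rim, surface and punctate staining. We will adopt the earliest time at which rims dependably agree with transmitted light.

Start times will be offset to equalize culture age at imaging, and the laboratory strain will also undergo the longest chase. Incomplete labelling will be reported by isolate, and boundaries in those cells will come from transmitted light.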